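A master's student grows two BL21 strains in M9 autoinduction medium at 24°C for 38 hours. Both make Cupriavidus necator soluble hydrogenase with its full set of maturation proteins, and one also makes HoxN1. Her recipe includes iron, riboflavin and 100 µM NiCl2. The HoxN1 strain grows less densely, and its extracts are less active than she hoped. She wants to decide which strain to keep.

**1. Should she discard the HoxN1 strain?**

She should first question the nickel dose. With this permease, 25–100 µM impairs growth and substantially lowers soluble hydrogenase activity. Even without it, 1 µM suffices in this medium. Her recipe might suit the IPTG-induced regulatory hydrogenase, which can gain activity up to 100 µM with a permease present. Why the systems differ is unknown.

**2. How can she compare the strains fairly?**

Because labs get conflicting results, she should test both at 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate. She records growth, lyses under argon with 50 mM succinate, and assays H2-driven NAD+ reduction primed with 5 µM NADH. She then compares the strains, each at the lowest dose giving its best U/mg.

**3. Could extra nickel replace any of the genes?**

It would only partly replace HypA and HypB, which insert the metal. It would not replace HoxN1, which at a suitable dose should lift good extracts from about 2–3 to 4–7 U/mg.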